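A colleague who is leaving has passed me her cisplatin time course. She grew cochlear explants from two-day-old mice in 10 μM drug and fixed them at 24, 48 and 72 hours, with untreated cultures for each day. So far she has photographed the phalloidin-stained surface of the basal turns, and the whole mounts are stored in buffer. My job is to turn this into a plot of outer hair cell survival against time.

A hair bundle can outlast its cell body after cisplatin. Her photographs may therefore include decapitated cells, which would make death look later or milder than it was. The ballpark at 5 μM for two days is 7% of cells, whereas gentamicin's 2% or so is small enough to permit bundle counting. Neither number is firm, and I cannot carry them over to our dose or other times.

So the whole mounts go back into antibody, this time against myosin VIIa. I will image the same basal position over 220 μm in each, going down through the bodies, and examine one optical slice at a time. A bundle enters my survivor count only if I can trace it into a stained body. I will log unattached bundles and bald bodies separately, remembering that the latter might still be living.

Each plotted point will be the mean survivor count as a percentage of that day's control mean, scored the same way. Beside it I will give the share of bundles lacking bodies, which shows whether the surface error changes with time.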